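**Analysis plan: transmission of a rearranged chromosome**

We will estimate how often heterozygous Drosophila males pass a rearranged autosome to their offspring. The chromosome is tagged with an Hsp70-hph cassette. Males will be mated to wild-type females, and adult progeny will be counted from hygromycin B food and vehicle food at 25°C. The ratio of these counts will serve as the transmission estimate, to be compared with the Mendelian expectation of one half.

Counts on drug arise from both inheritance and carrier survival. Uninduced Hsp70 may express too little hph, making dead carriers look like poor transmission.

We will therefore heat drug and vehicle vials to 37°C for 30 minutes on days 1, 3, 5 and 7 after setup. Since requirements vary by insertion and evidence for hph is limited, we will first titrate hygromycin with and without heat, genotyping vehicle progeny to establish the true carrier fraction. We will interpret ratios only at the lowest dose that eliminates non-carriers, and only if carriers show no appreciable loss.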